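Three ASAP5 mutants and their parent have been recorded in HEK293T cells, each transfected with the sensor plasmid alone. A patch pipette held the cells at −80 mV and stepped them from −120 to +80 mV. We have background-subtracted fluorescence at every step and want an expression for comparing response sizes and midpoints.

Normalize, fit and compare the curves directly. Coexpressed Kir2.1 would reduce responses unevenly among mutants and shift midpoints positive, but these cells received only the sensor, and the pipette sets their voltage.

For a two-state sensor, the dim fraction is p = 1/(1 + exp(−(V − Vh)/k)), with midpoint Vh and slope factor k. Fluorescence falls in proportion, so F = Fmax − Ap, where A is amplitude. Dividing by fluorescence at −120 mV cancels sensor abundance. Fit each cell, then compare Vh and F(−120) − F(+80) across constructs.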